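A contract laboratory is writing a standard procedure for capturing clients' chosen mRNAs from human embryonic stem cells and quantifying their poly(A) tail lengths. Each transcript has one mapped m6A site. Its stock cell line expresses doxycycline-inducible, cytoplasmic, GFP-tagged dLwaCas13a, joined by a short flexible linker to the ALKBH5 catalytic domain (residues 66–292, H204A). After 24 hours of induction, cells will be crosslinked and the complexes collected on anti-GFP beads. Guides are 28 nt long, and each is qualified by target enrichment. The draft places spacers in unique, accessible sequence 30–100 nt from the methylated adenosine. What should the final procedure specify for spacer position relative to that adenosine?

The concern with any capture reagent that sits on its target for 24 hours is that a short or long tail could be the reagent's doing. The strongest candidate here is the ALKBH5 domain. An active demethylase tethered 30–100 nt from the site could remove the methyl group, reduce YTHDF-dependent deadenylation and lengthen the very tails being reported. Enrichment would not reveal that. However, H204A removes an iron-coordinating histidine required for catalysis, so this fusion should not demethylate at any distance. The Cas13a is also nuclease-dead, which disposes of cleavage as a source of apparently tailless RNA.

Physical obstruction is the next candidate. A guide paired across the adenosine could exclude reader proteins without any chemistry, but the draft keeps the spacer at least 30 nt away, clear of a reader's small footprint. The inactive domain might contact nearby RNA through its linker, but ALKBH5 binds RNA fairly weakly, and nothing stated suggests that it would occupy the site persistently. That possibility does not justify giving up good guide positions. Interference with methylation or initial polyadenylation is also unlikely, since both occur in the nucleus and the fusion is cytoplasmic.

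The remaining possibility is that the beads recover the wrong RNA or too little of the right one. Unique, accessible sequence and qualification of each guide by enrichment address this directly. Moving spacers hundreds of nucleotides away would not improve either property, and would merely exchange one neighbourhood of potential regulatory sites for another.

The final procedure should retain the draft specification: 28 nt spacers in unique, accessible sequence 30–100 nt from the methylated adenosine, each qualified by target enrichment. I am fairly confident that this is sound, because the demethylase is inactive and the guides leave the site uncovered. No further distance requirement is warranted.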